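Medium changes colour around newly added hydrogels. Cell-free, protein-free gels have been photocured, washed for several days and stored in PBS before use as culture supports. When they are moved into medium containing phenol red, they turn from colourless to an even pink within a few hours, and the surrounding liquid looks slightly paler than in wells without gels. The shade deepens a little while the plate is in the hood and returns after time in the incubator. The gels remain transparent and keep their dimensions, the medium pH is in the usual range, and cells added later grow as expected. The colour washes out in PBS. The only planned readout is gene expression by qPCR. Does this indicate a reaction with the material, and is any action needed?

No, this is ordinary uptake of phenol red, and no action is needed. The dye diffuses into the gel while the PBS inside diffuses out, leaving the medium slightly paler. Washing out in PBS shows that the uptake is reversible.

The shade deepens in the hood because the medium loses carbon dioxide and its pH rises, which the incubator then reverses. Phenol red will not affect qPCR after standard RNA purification, so the experiment can proceed as planned.

If the gels are large relative to the medium volume, an optional overnight soak in complete medium, replaced before seeding, stops the stored PBS from diluting the first feed.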